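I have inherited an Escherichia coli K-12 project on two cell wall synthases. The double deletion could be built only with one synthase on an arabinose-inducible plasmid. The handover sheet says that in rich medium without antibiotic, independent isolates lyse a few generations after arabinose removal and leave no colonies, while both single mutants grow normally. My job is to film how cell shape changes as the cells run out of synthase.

Failure to recover a deletion only shows that it was hard to recover under those conditions. Skewed recombination or a mild growth cost can conceal a living mutant. If construction history were all I had, I would try curing the plasmid and sequencing the resulting clones before accepting that it was needed.

Here, though, I have a direct observation of the finished strain. It lyses when expression falls, with no antibiotic or counterselection involved, and the single mutants are fine. Leaky expression cannot be hiding a healthy null, since removing the last of the enzyme would hardly rescue these cells. Prolonged passaging would mostly select escape mutants. Depletion is the right experiment.

I will grow cells with arabinose, wash them, and divide them between media with and without it. I will film both beside the wild type and single mutants, starting immediately so that I catch the changes preceding lysis. Matched liquid cultures will provide growth curves and immunoblots of residual synthase. My figures will call the cells depleted and give the time since washout.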